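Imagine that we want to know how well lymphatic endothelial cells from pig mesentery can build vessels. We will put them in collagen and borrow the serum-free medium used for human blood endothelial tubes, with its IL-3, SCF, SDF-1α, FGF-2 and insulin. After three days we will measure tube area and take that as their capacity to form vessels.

A hasty reading could blame the cells for a shortcoming of the medium. Human dermal lymphatic cells on those factors make mostly cords, which seem to fall to pieces. Yet give them forskolin, SB239063 and tubacin, each at 10 µM, plus 100 µM IBMX from the first feed, and they build branched, open tubes within three days.

Our pig cells are another source, so that is a reason to check. Before judging their capacity, we will grow them with and without all four drugs and look for lumens in confocal cross-sections.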